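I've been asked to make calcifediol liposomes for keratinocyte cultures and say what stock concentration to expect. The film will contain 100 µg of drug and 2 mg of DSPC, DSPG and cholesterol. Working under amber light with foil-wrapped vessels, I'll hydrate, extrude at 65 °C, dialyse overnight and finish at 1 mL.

Photodegradation is the usual fear with vitamin D compounds, but the lighting and foil cover that.

I'm less comfortable predicting an output from an input with two separations in between. A compound that dislikes water doesn't necessarily fit into a given membrane, and whatever stays outside can be removed during cleanup.

Here the membrane is saturated DSPC, and the exits are the extruder filter and the dialysis bath. Calcitriol, just one hydroxyl away from my drug, is retained at only about 2% in DSPC/cholesterol of either charge, probably because tight packing excludes it. So 100 µg/mL is a ceiling, and something near 2 µg/mL is plausible, though for calcifediol that's only a suspicion.

Unsaturated DOPC lifts calcitriol retention to about 60% while barely changing size or zeta potential, so light scattering won't settle this. I'll make a DOPC batch alongside, sample both before extrusion and after dialysis, and measure drug and lipid by reversed-phase chromatography. I'll quote the concentration that the assay gives.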